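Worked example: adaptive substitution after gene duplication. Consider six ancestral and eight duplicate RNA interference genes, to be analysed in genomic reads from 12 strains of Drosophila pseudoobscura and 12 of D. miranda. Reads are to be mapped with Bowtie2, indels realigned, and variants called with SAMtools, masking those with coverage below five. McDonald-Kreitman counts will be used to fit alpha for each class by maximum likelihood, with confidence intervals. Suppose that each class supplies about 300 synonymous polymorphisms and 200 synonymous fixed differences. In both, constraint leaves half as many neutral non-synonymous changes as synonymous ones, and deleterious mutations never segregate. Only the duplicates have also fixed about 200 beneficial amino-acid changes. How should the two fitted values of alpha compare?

Alpha is the fraction of amino-acid substitutions fixed by positive selection, estimated as 1 − (Ds × Pn)/(Dn × Ps), where D denotes fixed differences, P polymorphisms, and n and s non-synonymous and synonymous changes. Each class has Ps = 300 and Ds = 200, so constraint gives Pn = 150 and 100 neutral non-synonymous fixed differences. Dn is therefore 100 for the ancestral genes and 300 for the duplicates. Since deleterious mutations never segregate, they cannot inflate Pn and depress alpha.

One concern is that 12 strains per species might give an unrepresentative picture of polymorphism. Such a sample misses many rare variants and mistakes some common ones for fixed differences. Here, however, segregating variants of both kinds are neutral and share a frequency distribution, so they are missed in equal proportion. What remains is mostly counting noise. The standard error of the log odds ratio is roughly 0.16 for the ancestral genes and 0.14 for the duplicates, making the expected separation, ln 3 or 1.10, about five standard errors. A different set of strains is very unlikely to erase it.

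Another concern is that reads from one duplicate could map to another and create false polymorphisms. That requires copies nearly identical over a read's length, which nothing here indicates. Erasing the signal would also require the duplicates' Pn/Ps to triple, from 0.5 to 1.5, whereas mismapping would add both kinds of variant. Coverage masking likewise removes both kinds alike.

The fitted alpha should be about zero for the ancestral genes, from 1 − (200 × 150)/(100 × 300), and about 0.67 for the duplicates, from 1 − (200 × 150)/(300 × 300). Rough 95% intervals are −0.36 to 0.27 and 0.57 to 0.74. The duplicates should be clearly higher, correctly reflecting that 200 of their 300 amino-acid substitutions were beneficial.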